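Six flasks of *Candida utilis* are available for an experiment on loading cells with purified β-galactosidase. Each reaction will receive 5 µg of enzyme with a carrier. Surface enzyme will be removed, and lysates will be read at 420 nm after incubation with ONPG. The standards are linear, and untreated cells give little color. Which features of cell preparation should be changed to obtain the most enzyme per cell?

Color accumulates in proportion to time, cell quantity and activity per cell. Hence OD420/(minutes × assay volume in mL × OD600) tracks delivery, provided free-enzyme controls exclude buffer effects on catalysis.

If the wall limited entry, removing it would raise this quotient. With the peptide carrier Xfect, it stays about the same, so spheroplasting has no demonstrated payoff. Buffer and growth phase do move it. Therefore, suspend intact early-log cells in 10 mM MES, pH 6.0, without salt. Expect two to three times the standard PBS value, and verify this side by side, since strains may differ.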